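A few extra microlitres of DNA extract can reportedly spoil a rapid Nanopore sequencing library. You wanted more DNA, but you also pipetted more of the extraction kit's buffer, whose azide may inhibit the preparation.

Or take a sugar polymer secreted by diatoms. Concentrate and desalt their medium, and the enzymes that detect it may register nothing until you purify further, possibly because related polymers interfere. Each time, the target is present, but its surroundings seem to keep it from reacting.

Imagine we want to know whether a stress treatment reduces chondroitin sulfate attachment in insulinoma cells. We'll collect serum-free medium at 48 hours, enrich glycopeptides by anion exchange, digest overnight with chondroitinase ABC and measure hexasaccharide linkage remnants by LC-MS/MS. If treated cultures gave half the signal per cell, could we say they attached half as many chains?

Notice that we count a reaction's product in two mixtures whose other contents may differ. Whichever inhibits more will seem to contain less. Where the sequencer had buffer and the diatoms had other polymers, we have nucleic acids, and stressed cells may release more. We could announce a fall in attachment when only digestion had fallen.

Anion exchange concentrates those nucleic acids, and they inhibit chondroitinase ABC enough that the main remnant next morning can be an octasaccharide. Our cleanup therefore has to be more selective than the column. Treat both desalted preparations with benzonase for two hours at 37 °C in magnesium-containing buffer at pH 8.0. Heat-inactivate, ultrafilter, and only then add the lyase. Before comparing cultures, search for remnants heavier by multiples of 379.1115 Da, and confirm that hexasaccharides dominate in both.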